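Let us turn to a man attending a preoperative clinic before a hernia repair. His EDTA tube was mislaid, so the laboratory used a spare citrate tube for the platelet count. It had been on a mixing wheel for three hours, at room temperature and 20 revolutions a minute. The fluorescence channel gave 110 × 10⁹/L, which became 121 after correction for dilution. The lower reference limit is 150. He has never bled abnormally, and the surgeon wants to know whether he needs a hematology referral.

Many of you will allow 10 or 15% for citrate, arrive at about 140 and refer him. Before choosing any allowance, though, ask four things: which anticoagulant, how long a wait, how much movement and which counting mode?

Movement is the one people forget. A citrate tube standing still loses about a sixth of its count in three hours. Turn it gently throughout, and the loss roughly doubles, to about 30%. The platelets gather into clumps, which fluorescence cannot count as separate cells. Correcting for dilution does nothing about that.

So let us work it through. First, multiply by 1.1, once only. The laboratory has already done so. Second, divide by one minus the fraction lost under the matching conditions. We have 121 divided by 0.70, or roughly 170. His count is probably normal, and since even fresh citrate can read about a tenth below EDTA, it may be higher still.

Third, report the measured 121 with its handling history, and mark 170 as approximate. Individuals vary widely, and the evidence for this allowance is narrow, so your own laboratory should check it by following paired still and rotated tubes from a fresh baseline.

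Fourth, get a new sample and count it promptly before anyone refers him. Please do not accept a negative smear as a substitute. If the reader needs five platelets together to call a clump, all the groups of two, three and four go unreported.

Which tube should you request? Ask for EDTA, whose count hardly changes even on the wheel. If his platelets clump in EDTA, use citrate and count at once, or use magnesium sulfate if there must be a wait. But stand that tube upright, inverting it only at collection and just before analysis. Put magnesium sulfate on the wheel for three hours, and it too loses about a third.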